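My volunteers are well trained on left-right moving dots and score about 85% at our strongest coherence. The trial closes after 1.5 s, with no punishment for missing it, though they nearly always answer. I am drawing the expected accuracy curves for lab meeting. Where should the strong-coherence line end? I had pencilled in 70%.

End it near 50%, together with the weaker coherences. Draw an early peak and then a gradual descent all the way to 1.5 s.

Your 70% would suit people who kept the same standard of evidence until cut off. A familiar time limit, even an unpunished one, can make them steadily relax that standard. They then seldom miss, but their last answers are nearly guesses, however strong the motion.

Not every lab finds this. Check by fitting your single-trial accuracy and reading the curve at 1.5 s, since the slowest bin overstates the endpoint.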